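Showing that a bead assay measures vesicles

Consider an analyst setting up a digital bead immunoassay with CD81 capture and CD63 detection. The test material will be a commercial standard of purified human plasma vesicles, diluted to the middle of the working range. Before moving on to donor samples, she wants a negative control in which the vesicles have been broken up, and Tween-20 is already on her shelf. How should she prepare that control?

Compare detergent with sonication on the actual preparation, and choose a treatment only if it removes the two-marker signal while preserving both antigens. Simply adding Tween-20 is unreliable because it can increase the response, to nearly threefold at a concentration of 15%. An analyst expecting a fall could then reject authentic vesicle signal as nonspecific binding.

A sandwich requires only that two accessible markers share an object, which need not be a whole vesicle. Why Tween-20 increases the response is unsettled. It may create fragments bearing both proteins, or it may expose epitopes on existing particles. Sonication for 20 minutes, by contrast, can leave little more than background. Both observations rest on limited measurements of a single commercial standard, and checking another preparation takes only a few wells.

Begin by dividing one preparation into six aliquots. Leave the first untreated, bring three to 1%, 5% and 15% Tween-20, and sonicate the last two for 5 and 20 minutes while keeping them cool. These times are starting points, since sonicators differ. Assay the same vesicle input from each aliquot in replicate. Prepare blanks and calibrators at every detergent concentration used, and subtract from each reading its corresponding blank.

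Next, take any aliquot that reads close to its blank and assay CD81 and CD63 separately. This step is essential. Sonication might produce pieces too small to hold both markers, but it might merely damage the antibody binding sites, in which case the lost signal says nothing about vesicles.

Reject any treatment that leaves the corrected signal standing, raises it, or destroys an antigen. Should all of them fail, the first things to try are modified sonication and a stronger detergent, judged by the same criteria. Keep a detergent condition if it passes, and otherwise use a sonication condition that does.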